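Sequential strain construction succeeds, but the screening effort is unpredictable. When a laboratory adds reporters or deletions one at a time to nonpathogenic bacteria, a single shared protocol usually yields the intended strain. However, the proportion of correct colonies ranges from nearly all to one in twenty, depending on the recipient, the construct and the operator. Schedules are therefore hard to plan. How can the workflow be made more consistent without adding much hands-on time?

The best return usually comes from checking the selection for each new recipient, because every added marker or deletion can change antibiotic susceptibility. Spot the parent and a resistant control on half, normal and double drug concentrations at a realistic cell density, then use the lowest that fully suppresses the parent. Include a no-DNA plate in every transformation.

Next, let the wrong colonies identify the problem. Growth without DNA points to weak selection or cross-resistance. Empty vector or template carryover calls for DpnI treatment, gel purification or a template that cannot replicate in the recipient. Integration at an earlier locus suggests shared sequences, such as promoters or FRT scars, so vary those parts. Mostly wild-type colonies after counterselection suggest unequal homology arms or a costly deletion, which balanced arms or a marked allele can address.

Operator differences shrink with frozen batches of competent cells, dated plates, and a fixed harvest density and recovery time. Restreak candidates once, and recheck earlier modifications before freezing.

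For scheduling, log the fraction correct for each build. Eight colonies give over 95% confidence of a hit when a third are correct, but one in twenty requires about sixty. Patch extras at the outset, screen eight, and test the rest in pools only if needed.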